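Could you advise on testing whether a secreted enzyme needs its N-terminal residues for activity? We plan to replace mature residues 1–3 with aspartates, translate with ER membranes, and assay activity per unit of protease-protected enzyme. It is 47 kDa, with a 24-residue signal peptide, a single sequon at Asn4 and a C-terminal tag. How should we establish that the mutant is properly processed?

Most people would worry about poor import, but counting only protected enzyme allows for that. I'd look at how tightly your edit abuts another site, since local changes can spill over into functions you meant to keep. In BRAF, a mutation aimed at dimerization also weakens the binding of some inhibitors, making dimers seem more necessary than they are. You could likewise blame three side chains for activity lost with a glycan.

Acidic residues ahead of so close a sequon can block its use while the signal peptide is still removed. The evidence across labs is mixed, so check your construct. Make N4Q alone, with your aspartates, and with a cleavage-blocking mutation. Resolve the protected products until the 26 kDa marker runs off. If your mutant runs above its N4Q partner and drops with Endo H, it is glycosylated. If it matches both cleavable standards and doesn't drop, compare activities in the N4Q background.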